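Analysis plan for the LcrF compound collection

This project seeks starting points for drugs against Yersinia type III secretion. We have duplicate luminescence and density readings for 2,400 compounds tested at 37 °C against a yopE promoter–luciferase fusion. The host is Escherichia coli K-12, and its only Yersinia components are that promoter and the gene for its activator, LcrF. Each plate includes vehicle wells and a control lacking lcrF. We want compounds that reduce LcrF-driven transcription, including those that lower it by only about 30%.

A yop reporter can miss modest inhibitors when it stands in for secretion in Yersinia grown in low calcium. There, an export block lowers transcription through feedback that appears to require strong inhibition, so finding weaker compounds calls for measuring secretion across the library. Our host has no Ysc secretion apparatus and none of its feedback regulators. Transcription is itself the activity we want to inhibit. We will therefore select hits from the reporter data and follow up only those.

1. We will divide luminescence by cell density to obtain a normalized signal, L, and flag wells with poor growth.

2. We will inspect plates for edge effects and calculate Z′ = 1 − 3(SD_vehicle + SD_control)/|mean_vehicle − mean_control|, using the wells lacking lcrF as the control. Plates below 0.5 will be repeated.

3. Inhibition will be calculated as 1 − (L_compound − L_control)/(L_vehicle − L_control). The cutoff will come from replicate noise. If duplicates cannot resolve a 30% decrease, we will add replicates.

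4. Reproducible hits will be retested from fresh stocks in a dilution series, with growth measured alongside.

5. We will counterscreen against the same luciferase driven by an unrelated promoter. Compounds that dim both reporters similarly will be set aside as likely inhibitors of luciferase, metabolism or general expression.

6. The remaining compounds will be tested for effects on LcrF abundance, plasmid copy number and DNA binding by purified LcrF, and then ranked by potency and selectivity.

The report will describe these hits as inhibitors of LcrF-dependent transcription. Their effects on secretion can be measured afterward in an attenuated Yersinia strain. Negative wells will support no conclusion about the export apparatus, which this screen does not contain.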